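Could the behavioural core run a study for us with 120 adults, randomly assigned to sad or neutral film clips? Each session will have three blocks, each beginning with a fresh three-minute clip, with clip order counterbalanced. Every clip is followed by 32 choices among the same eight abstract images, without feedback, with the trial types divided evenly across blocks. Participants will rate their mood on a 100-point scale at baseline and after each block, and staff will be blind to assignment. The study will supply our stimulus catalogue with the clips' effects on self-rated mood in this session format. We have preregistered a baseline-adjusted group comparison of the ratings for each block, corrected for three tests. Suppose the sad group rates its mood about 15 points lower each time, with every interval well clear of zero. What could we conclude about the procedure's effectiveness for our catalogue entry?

Film-induced sadness often fades within minutes, especially once people turn to another task. That would matter if one clip had to sustain a whole session, but here each block begins with a fresh one and contains only 32 choices. The ratings also come after the choices, so any fading has already occurred by the time mood is measured. A difference in the third block directly answers the worry that participants might stop responding to repeated inductions.

The intervening task offers little competing explanation. There is no feedback to make one group feel more successful, the images are the same, and trial types are balanced across blocks. Boredom and fatigue may lower ratings, but both groups sit through the same format. Random assignment and baseline adjustment address initial differences, while counterbalancing prevents any particular clip from being tied to one position. With preregistered, corrected tests and all three intervals well clear of zero, chance is a poor explanation.

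Participants may guess that a sad film is meant to sadden them and answer accordingly, which staff blinding cannot prevent. This would limit a claim about physiological state or effects on decision making. The catalogue, however, is to report self-rated mood, and the ratings measure that outcome directly. Similarly, sadness may carry over between blocks, so the later differences cannot be assigned wholly to the most recent clip. Since the entry describes the clips used together in this format, any carryover is part of the effect that a future user would obtain. Neither point calls for another control group or more ratings.

The study should go ahead as designed. Given the supposed results, the entry can state with good confidence that, in this three-block format, the sad clips lowered self-rated mood by about 15 points on a 100-point scale relative to neutral clips, measured at the end of each block. It should give the three estimates with their intervals and describe the sample and session, since the exact size may differ in other populations.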